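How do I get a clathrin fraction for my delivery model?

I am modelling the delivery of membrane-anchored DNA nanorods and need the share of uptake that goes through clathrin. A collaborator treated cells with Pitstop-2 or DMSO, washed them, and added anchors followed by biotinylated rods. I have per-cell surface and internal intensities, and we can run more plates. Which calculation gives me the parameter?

The usual calculation is one minus treated internal over control internal, and its flaw is that it counts rods that never attached as rods denied entry. Inhibitor pretreatment can reduce surface binding even with artificial anchors. Expect both of your columns to be lower with drug, in which case that formula may inflate the clathrin share.

I would work through the following before fitting anything.

1. Ask for a dose series showing cell health and rod binding, since Pitstop-2 can have little usable range.
2. Confirm that buffers and handling order matched. Have anchor loading measured with a labelled complementary strand, as the drug came first and might have changed it.
3. Verify the staining. Fixed cells need a saturating streptavidin colour before permeabilisation and a different one afterwards. Omitting permeabilisation should almost abolish the latter.
4. Remove background, then compute S = surface with drug / surface with DMSO and I = internal with drug / internal with DMSO. Do not add or compare raw values across dyes.
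5. Let those ratios decide whether to proceed. With I close to S, your data may reflect binding alone and cannot supply a clathrin fraction. With I clearly lower, there is probably an entry effect to estimate.
6. Resist plugging in 1 − I/S, which assumes uptake proportional to binding. Have your collaborator titrate rods on DMSO cells, and read off the internal signal expected at the drugged cells' surface level. The shortfall from that value is your better estimate of impaired entry.
7. Before labelling it clathrin, repeat with another attachment chemistry and with no anchor, and measure binding at 4 °C.

Give the model separate attachment and entry terms, and let the drug alter both. Keep the parameter provisional: support for this approach comes only from nanospheres on endothelial cells, some controls are untested, and Pitstop-2 is not perfectly specific.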